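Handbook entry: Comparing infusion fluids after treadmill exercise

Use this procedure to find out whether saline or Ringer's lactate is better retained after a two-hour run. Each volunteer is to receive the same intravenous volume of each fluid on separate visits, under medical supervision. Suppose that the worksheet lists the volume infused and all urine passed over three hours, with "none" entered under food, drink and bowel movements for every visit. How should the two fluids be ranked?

A hasty report might call this ranking unresolved by borrowing a caution from milk drinks. After long runs those are partly malabsorbed, and any resulting stool water is wrongly counted as retained.

1. Note the route and the bowel entries. Nothing is swallowed and no stool is passed, so that error cannot arise.
2. Calculate (volume infused − urine)/volume infused for each visit, because there is no stool water to subtract.
3. Compare the fluids within volunteers, since each is their own control, and accept the urine-based result with its usual confidence interval.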